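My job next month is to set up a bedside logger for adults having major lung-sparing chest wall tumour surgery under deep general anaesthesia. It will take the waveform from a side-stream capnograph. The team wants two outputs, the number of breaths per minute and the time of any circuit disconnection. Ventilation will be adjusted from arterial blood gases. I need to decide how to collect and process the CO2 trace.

Does it matter that end-tidal CO2 runs below arterial CO2? It would if I were using the height of the trace to estimate PaCO2. Dead space dilutes exhaled gas, leaving an average shortfall of around 5 mm Hg under anaesthesia. In stable, deeply anaesthetised adults, that is the reason to read the breath after a 10-second inspiratory hold and a 4-second expiration.

But both of my outputs depend only on whether waves arrive and when. A plateau a few mm Hg below arterial pressure still makes an obvious wave, and a disconnection still makes the waves collapse. The blood gases take care of PaCO2. A hold would add nothing, and the pause might trigger my own alert.

I'll count one breath for each rise and return to baseline, and flag loss of the waveform for an immediate check of the patient and circuit. I'll allow for the sampling line's short delay in the timestamps, and test the alert before use. I'm going ahead with the ordinary continuous trace, uncorrected.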